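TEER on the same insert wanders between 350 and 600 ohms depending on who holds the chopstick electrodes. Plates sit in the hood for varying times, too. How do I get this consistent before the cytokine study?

Electrode position is the likeliest cause, with temperature adding to it, since resistance rises as cultures cool. Clamp the chopsticks in a stand so they sit vertically at a fixed depth, with the long leg touching the well bottom and the short leg submerged but clear of the cells. Don't squeeze or splay them. Average three positions per insert.

Use the same prewarmed medium or HBSS with calcium and magnesium every time, typically 0.5 mL apically and 1.5 mL basally for 12 mm inserts. Equilibrate for 20 minutes in the incubator, then take out one plate at a time and read it on a 37°C warming plate within five minutes. Rinse off any ethanol and let the electrodes settle in buffer first. Subtract a cell-free blank and multiply by membrane area.

To check, have two people alternate on one warm insert, then have one person reread it over 20 minutes off the heat. That separates handling from cooling. Aim for agreement within about 10%. If the blank wanders too, clean and rechloride the electrodes according to the manual. If operators still disagree, use an EndOhm chamber or have one person take every reading.

For the study, express each insert relative to its own baseline, and put vehicle controls on every plate.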